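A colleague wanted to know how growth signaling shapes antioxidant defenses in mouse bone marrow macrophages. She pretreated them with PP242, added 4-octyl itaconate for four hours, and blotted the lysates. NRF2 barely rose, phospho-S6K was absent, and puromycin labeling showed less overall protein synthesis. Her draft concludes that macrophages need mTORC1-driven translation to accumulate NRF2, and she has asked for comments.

Losing phospho-S6K shows that a compound inhibited mTORC1, but leaves open why NRF2 changed. Lower puromycin labeling cannot name the responsible target either. In HEK293T cells, PP242 can abolish an NRF2 response that persists under Torin1, rapamycin or starvation, which points to another target and undermines the argument from NRF2's short half-life. That evidence is slim, other groups' results vary, and macrophages may differ, so she needs to test her own cells.

The key addition is Torin1, a chemically distinct active-site inhibitor. She should start at 250 nM and titrate until it and PP242 suppress phospho-S6K and phospho-4E-BP1 equally. Vehicle, 20–100 nM rapamycin, and serum and amino acid withdrawal belong alongside, although rapamycin alone cannot settle this because it spares much 4E-BP1 phosphorylation.

For every condition, she should subtract normalized NRF2 without activator from that with it, and test the difference against vehicle's. If Torin1 blocks too, genetic confirmation comes next. If PP242 stands alone, the draft should report a probable off-target effect.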